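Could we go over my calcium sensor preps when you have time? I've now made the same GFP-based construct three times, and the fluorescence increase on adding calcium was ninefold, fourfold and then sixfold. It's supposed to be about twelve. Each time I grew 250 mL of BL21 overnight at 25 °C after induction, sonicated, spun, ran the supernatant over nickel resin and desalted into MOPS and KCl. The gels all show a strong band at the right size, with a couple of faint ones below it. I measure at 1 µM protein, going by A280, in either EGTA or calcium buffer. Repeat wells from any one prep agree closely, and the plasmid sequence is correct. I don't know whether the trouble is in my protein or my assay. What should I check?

I'd first suspect calcium carried over with the protein or incompletely removed in your EGTA wells, since a slightly raised baseline cuts the fold change sharply. The other main candidate is a varying fraction of bright but unresponsive protein, perhaps those smaller bands.

Read all three preps on one plate with fresh buffers, subtract blanks and compare the raw values. Use 10 mM EGTA versus 10 mM CaEGTA, or excess calcium for a low-affinity sensor, in 30 mM MOPS and 100 mM KCl at pH 7.2. Check the final pH, because calcium binding to EGTA releases protons and these sensors are pH sensitive. If the preps now agree near twelve, it was the assay.

If the baseline stays high but falls with more EGTA or longer incubation, treat the protein with EGTA and desalt again. If it won't fall, suspect clipped or aggregated sensor. Run SEC and assay individual fractions, and image an unboiled gel to see whether the lower bands fluoresce. For clipping, work cold with protease inhibitors and harvest earlier.

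If both readings are low in proportion, that's immature protein or an A280 overestimate, which shouldn't change a blank-corrected ratio. Should every prep settle at the same lower value, check the published wavelengths, pH and temperature, since twelvefold depends on all three.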